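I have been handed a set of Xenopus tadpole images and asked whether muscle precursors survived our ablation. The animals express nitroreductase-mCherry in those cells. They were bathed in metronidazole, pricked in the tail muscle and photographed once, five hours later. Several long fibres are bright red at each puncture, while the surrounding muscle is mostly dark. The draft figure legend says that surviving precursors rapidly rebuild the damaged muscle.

I cannot support that legend, because a fibre can be red without ever having fused with a precursor. In larval zebrafish, ablation followed by wounding can briefly colour existing fibres, apparently because they admit mCherry spilled by dying cells. Five hours and confinement to the puncture fit that explanation, although it needs checking in tadpoles.

For now I will write, "These are probably injured fibres that took up mCherry from ablated cells, although earlier labelling cannot be excluded." They establish neither survival nor regeneration.

For the repeat, I need treated and vehicle animals, each with pricked and intact muscle. I will image the same fibres before injury, a few hours afterwards and daily, letting the vehicle animals tell me when repair occurs. I will exclude fibres that were already red, along with those that redden early and fade only at treated wounds. Only new, lasting label in the repair window will count as candidate repair.

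To answer the survival question, I will count intact mononucleate precursors against vehicle animals, omit roaming phagocytes and compare an independent reporter.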